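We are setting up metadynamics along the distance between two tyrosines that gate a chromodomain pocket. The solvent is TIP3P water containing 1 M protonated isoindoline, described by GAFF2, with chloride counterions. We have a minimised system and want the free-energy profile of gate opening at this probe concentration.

The profile depends on how many probes are free. At 1 M, the Debye length is roughly 3 Å, so charge repulsion is screened and rings can stack, depleting that supply. Biasing the gate cannot replenish it.

If a pilot shows persistent stacks, give each ring an uncharged central dummy interacting only with other dummies through U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6]. Choosing Rmin = 12 Å and ε = 0.0001 kcal/mol penalises 4 Å contacts by about 53 kcal/mol, while barely affecting distant pairs. Evidence is limited, so verify even mixing before biasing.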